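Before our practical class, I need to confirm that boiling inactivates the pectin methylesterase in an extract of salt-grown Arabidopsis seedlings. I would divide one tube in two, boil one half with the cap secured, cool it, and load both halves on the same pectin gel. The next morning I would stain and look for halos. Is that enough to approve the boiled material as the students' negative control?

Yes, it is. Salt complicates this assay when you compare extracts of treated and untreated seedlings to learn what happens in the plant. Those extracts show similar activity even though soluble wall pectin gives different antibody signals, and sodium salt in the gel strongly raises the reading.

Your two samples come from one tube, so they contain the same salt. The change you are testing, irreversible heat denaturation, also stays with the protein when it enters the gel. A common gel therefore answers your question directly, with no need for a second salt condition or a wall blot.

After cooling, spin down any condensation and mix the boiled aliquot. Load a volume of unboiled extract containing 5 µg protein, and the same volume of boiled extract, in replicate wells. Incubate overnight at 37°C and stain. The unboiled wells must show clear halos for the test to count. If they do, and the boiled wells show none, use the boiled material for your class.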